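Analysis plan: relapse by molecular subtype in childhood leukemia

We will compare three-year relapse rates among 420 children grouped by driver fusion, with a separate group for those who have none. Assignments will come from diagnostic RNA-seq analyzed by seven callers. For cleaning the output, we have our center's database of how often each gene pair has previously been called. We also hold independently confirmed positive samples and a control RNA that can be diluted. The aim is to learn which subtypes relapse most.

The comparison depends on correct assignments, because a deleted driver can move a child into the fusion-negative group. Voting followed by filtering is insufficient: a true fusion that looks common in the database can be discarded despite agreement. The evidence for this is a single pair in synthetic material, so we will test our own database before examining outcomes.

1. We will match gene pairs regardless of order and require three callers. Unanimity would sacrifice roughly a third of clinically relevant fusions.

2. We will remove pairs present in over 10% of past cases, same-strand neighbors under 200,000 bases apart, and calls for which no caller has at least four reads. We will check that our commonest real driver falls below the frequency cutoff.

3. As the main safeguard, listed pathogenic pairs will skip all three filters whenever at least two callers agree. This should add few calls, mostly irrelevant but occasionally a driver.

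4. Listed pairs seen by just one caller will receive separate review. These and all other rescued calls will need independent confirmation before determining a subtype.

5. We will run confirmed positives and diluted controls without filters, with filters, and with filters plus the exemption. We will trace each loss through its frequency, gene spacing and read support.

6. Any positive lost to frequency will join the list, and we will examine which callers produced its past calls. If one dominates, its false calls may have inflated the count, and we will first try rebuilding the database from agreed calls. Since that repair is unproven, we will retest all positives with the exemption off. If nothing is lost to frequency, we will keep the database, although only the tested pairs will be cleared.

Our report will note that unlisted or very dilute drivers may remain in the negative group. We will estimate relapse rates from assignments made with the exemption active.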